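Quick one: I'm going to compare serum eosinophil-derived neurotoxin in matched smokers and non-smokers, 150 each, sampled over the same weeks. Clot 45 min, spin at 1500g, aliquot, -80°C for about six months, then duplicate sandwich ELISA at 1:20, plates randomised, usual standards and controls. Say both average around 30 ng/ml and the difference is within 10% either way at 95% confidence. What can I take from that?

The first consideration is whether six months of freezing could lower the readings and conceal a difference. EDN is a small, robust, disulphide-stabilised ribonuclease, and aliquots held at -80°C and thawed once should lose little. Both groups are also collected over the same weeks, so any modest proportional loss would leave their ratio unchanged. Hiding a real difference of 20% would require roughly 10 to 20% greater loss in one group, and nothing in this handling suggests that.

A second consideration is that eosinophils release EDN while blood clots, so serum contains both circulating protein and protein released in the tube. Uneven clotting could matter appreciably, but the fixed 45 minutes, at a consistent temperature, controls this. It defines what is being measured without undermining the comparison. The dilution is also sensible, giving about 1.5 ng/ml in the well, within the range of typical EDN assays.

The result would therefore support the straightforward reading: mean serum EDN is similar in these smokers and matched non-smokers, with differences larger than about 10%, or roughly 3 ng/ml, excluded at 95% confidence. That is positive evidence of equivalence within that margin, and it should be reported as the estimated difference with its interval. The conclusion applies to serum EDN in the population sampled, leaving open smaller differences and effects confined to airway eosinophils.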